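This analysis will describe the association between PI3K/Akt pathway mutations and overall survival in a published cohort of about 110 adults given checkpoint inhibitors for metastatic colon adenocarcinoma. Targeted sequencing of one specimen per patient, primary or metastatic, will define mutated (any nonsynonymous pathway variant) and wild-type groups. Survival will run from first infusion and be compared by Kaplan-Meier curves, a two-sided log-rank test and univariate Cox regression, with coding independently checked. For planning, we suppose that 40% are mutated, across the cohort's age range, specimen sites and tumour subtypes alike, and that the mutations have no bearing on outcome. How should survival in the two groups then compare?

I start with what the comparison responds to: any difference in death rates between the groups, whether caused by the mutations or by something that travels with them. If the mutations do nothing, I need another prognostic factor to be unevenly distributed before I expect the curves to separate.

My first thought is the mixture of ages and of primary and metastatic specimens. Age can affect survival, and specimen site may reflect disease history. But confounding requires a link with mutation status too, and here 40% are mutated across ages and sites alike. The mixture therefore broadens survival within both groups without favouring either. Chance imbalance is possible, but it has no preferred direction.

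I then ask what else the label "any nonsynonymous pathway variant" detects. It can pick up hypermutation, since mismatch-repair-deficient or POLE-mutant tumours collect passenger variants across many genes and also respond much better to checkpoint inhibitors. That could produce a substantial apparent benefit from inert mutations. However, it requires those subtypes to be enriched in the mutated group, and the planning assumption gives all subtypes the same mutation frequency. It cannot drive a difference in this scenario, although it is the assumption I would most want to check in the real cohort, using microsatellite status and mutation burden.

That leaves sampling noise between about 44 mutated and 66 wild-type patients. If roughly half die during follow-up, the standard error of the log hazard ratio is about 0.28, so estimates between roughly 0.6 and 1.7 would be unsurprising.

Under the stated assumptions, I expect essentially the same survival in both groups: broadly overlapping Kaplan-Meier curves, similar medians, a hazard ratio near 1 with a wide confidence interval, and a non-significant log-rank test about 95% of the time.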